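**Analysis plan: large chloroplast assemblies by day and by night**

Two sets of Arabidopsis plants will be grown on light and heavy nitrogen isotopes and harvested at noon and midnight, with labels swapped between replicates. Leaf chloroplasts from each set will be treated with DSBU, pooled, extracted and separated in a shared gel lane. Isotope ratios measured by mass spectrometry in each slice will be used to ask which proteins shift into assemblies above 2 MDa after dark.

**Preparation.** Isotope ratios cannot rescue protein that never enters the lane. Digitonin recovers progressively less as DSBU increases when cross-linking precedes solubilization, though not when it follows. We will therefore use 1 mM DSBU for 2 hours and then 1% (w/v) SDS for 20 minutes, both at room temperature. Although normally avoided as dissociating, SDS yields more protein and cross-links at 2–9 MDa than mild detergents, an advantage that still awaits confirmation. Large-pore gels will run without Coomassie, with 0.1% SDS in the cathode buffer.

**Controls.** One gel will carry the direct SDS extract, cleared digitonin and dodecyl maltoside extracts supplemented with SDS, and an SDS extract lacking cross-linker. Additional cross-link-dependent material high in the direct lane will support improved recovery. A matching pattern in a mild extract will suggest changed migration.

**Reporting.** All masses will be given as apparent, since SDS may retard ordinary complexes. We will disregard faint staining and quantify lanes in which known subunits co-migrate and the upper slices contain cross-linked peptides.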